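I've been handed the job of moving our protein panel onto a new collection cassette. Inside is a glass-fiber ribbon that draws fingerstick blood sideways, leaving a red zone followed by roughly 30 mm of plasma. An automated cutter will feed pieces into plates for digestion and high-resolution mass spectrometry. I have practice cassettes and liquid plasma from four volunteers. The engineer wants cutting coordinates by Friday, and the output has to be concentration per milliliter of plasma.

Above all, I must have the cutter locate each red-cell edge, skip 5 mm, and take one full-width piece ending at 20 mm. The skipped band looks like good plasma but can be almost twice as rich in recoverable protein. Coordinates fixed to the housing would catch varying amounts of it as the edge moves. Small punches would also be sensitive to the gentler decline farther out.

Those distances have little evidence behind them, and the cause is unknown. Before committing, I'll slice three ribbons from each of two volunteers into successive 5 mm lengths and see where unnormalized yield per area flattens, moving the window if needed.

For volume, I'll multiply the cut area by a factor calibrated against our liquid samples. If a replicate runs high or low across the panel, I'll multiply its responses by mean total protein across ribbons divided by its own total. I'll export raw numbers too, since that scaling removes true differences between people.

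My final checks will be a coefficient of variation under 20% for each target and its ribbon-to-liquid ratio across volunteers.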